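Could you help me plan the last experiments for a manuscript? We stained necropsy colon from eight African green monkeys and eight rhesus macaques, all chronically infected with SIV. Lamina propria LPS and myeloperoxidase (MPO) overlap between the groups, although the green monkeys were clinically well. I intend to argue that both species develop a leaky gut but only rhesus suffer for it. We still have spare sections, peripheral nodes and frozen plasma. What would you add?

Add uninfected colon from both species before making that argument. Green monkeys start with more LPS and MPO than rhesus and can match chronically infected rhesus while their epithelium is sound. Your overlap may therefore combine a normal level in one species with a real increase in the other.

1. Restain infected and uninfected tissue together. Match sex and origin, because the limited green monkey evidence comes from Caribbean-origin adult males.
2. Average 100 × positive area / tissue area over 9–12 fields at 200× per animal. Assess each species' change against its between-animal scatter.
3. Trace claudin-3 along three or four stitched stretches at 100×, reporting the percentage of length damaged.
4. Stain colon for E. coli, and axillary nodes for both E. coli and LPS.
5. Assay matched plasma for LPS, soluble CD14 and intestinal fatty acid-binding protein.

If your green monkeys show unchanged staining, continuous epithelium and almost empty nodes, write that they contain microbial products locally. Claiming leakage requires an increase accompanied by breaks and spread.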